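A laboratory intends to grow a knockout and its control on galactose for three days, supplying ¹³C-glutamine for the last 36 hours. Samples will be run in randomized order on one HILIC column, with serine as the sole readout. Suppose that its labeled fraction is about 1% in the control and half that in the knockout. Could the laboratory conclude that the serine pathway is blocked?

Instrument drift is unlikely to explain the gap, because the run order is randomized.

The weakness is that a product is being read at the far end of a long, thinly supplied route. When only a trace of label gets through, small differences anywhere along the way, or in background, can produce an impressive ratio.

Little glutamine carbon reaches 3-phosphoglycerate, where serine synthesis begins. The knockout might simply deliver less label to that point, and a healthy pathway would be blamed. The result is only suggestive.

A firmer test loads the precursor well in both lines. Glucose can do this even in galactose-grown cells, because minutes of exposure need not undo a defect acquired over days. Spike [U-¹³C₆]glucose into the existing medium at 72 hours and quench triplicates 10 and 30 minutes later. Conclude that there is a downstream block if 3-phosphoglycerate labeling is substantial and similar while the knockout's phosphoserine and serine labeling is lower.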